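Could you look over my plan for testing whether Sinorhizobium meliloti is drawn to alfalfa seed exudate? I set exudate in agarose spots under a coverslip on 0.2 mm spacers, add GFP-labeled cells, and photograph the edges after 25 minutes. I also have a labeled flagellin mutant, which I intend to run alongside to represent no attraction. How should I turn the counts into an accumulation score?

Make your reference the swimming strain around buffer-only spots, adding a motile non-responder with exudate if available. Your flagellin mutant may leave an empty strip before its density levels off, which would inflate the score. Loading probably leaves stagnant liquid against the gel that only swimmers cross in time. Count in 10 µm bands from the gel edge, scale each profile to its distant plateau, and divide test by swimming control. The evidence comes from one E. coli setup, so check whether your mutant shows an immediate gap beside plain agarose.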